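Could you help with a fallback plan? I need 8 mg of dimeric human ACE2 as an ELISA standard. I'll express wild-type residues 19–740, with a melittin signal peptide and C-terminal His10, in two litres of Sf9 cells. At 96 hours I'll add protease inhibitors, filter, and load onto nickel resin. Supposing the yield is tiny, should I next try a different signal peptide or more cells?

Before either, consider how long your product sits unprotected. It is a working enzyme, kept for days with a potential substrate attached. Whenever a catalyst and its substrate wait together, the starting material drains away and later measurements understate it. Mouse blood left on ice can lose most of its plasma arginine, probably because arginase carries on working in the tube.

In your flask, ACE2 is probably both the catalyst and the victim. Nickel recovers only molecules that still have a tag, so a low yield would send you off to repair secretion that may be perfectly normal.

This ectodomain is a zinc carboxypeptidase, and it loses much of its C-terminal tag during culture, too early for your inhibitors to help. Blot the supernatant with anti-ACE2 and anti-His. Two weak signals suggest poor expression, whereas strong ACE2 with weak His indicates tag loss.

In that case, make T371W, which obstructs the substrate pocket while preserving the dimer. Expect about 10 mg/L. Leave EDTA out of the culture: it protects tags, but limits you to 1 mg/L or less. Finally, confirm that your ELISA antibodies recognise mutant and wild type equally.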